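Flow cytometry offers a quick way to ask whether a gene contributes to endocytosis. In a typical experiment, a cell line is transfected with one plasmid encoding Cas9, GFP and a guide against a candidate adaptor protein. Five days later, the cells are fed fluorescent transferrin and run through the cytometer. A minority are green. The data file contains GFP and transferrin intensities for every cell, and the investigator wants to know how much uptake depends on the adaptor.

Compare the GFP-positive cells with GFP-positive cells from sister wells given a matched reporter plasmid that cannot edit the gene.

The GFP-negative cells in the same tube are a tempting control, but they may include many knockouts. A little Cas9, present briefly, can make a permanent edit in a cell whose GFP was never detectable or has since faded. Moving the negative gate lower does not help, because these cells are as dark as untransfected ones. If a fraction f of the controls is affected like the green cells, the observed difference is about (1 − f) times the true one. Collecting more events leaves this bias unchanged.

Begin by seeding sister wells from one flask. Transfect them on the same day with either the targeting plasmid or a version carrying a nontargeting guide, aiming for similar proportions of green cells. Assay them together and apply the same clearly positive GFP gate to both. This also matches the groups for whatever makes a cell easy to transfect. Summarize uptake per well, and analyze wells as the treated units, with each independent experiment as a block.

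Next, check both populations. Fix parallel samples, stain with a validated antibody against the adaptor, and gate single cells without consulting that channel. Find the adaptor-negative fraction among dark cells in targeted wells (q), green cells in targeted wells (s), and cells in control wells (b). A high s confirms the knockout, while f ≈ (q − b)/(s − b) estimates contamination of the dark population. This quantity depends on the construct and timing and must be measured locally.

Separate wells can differ in density and medium composition, so this design alone does not prove that an effect is cell-autonomous. A within-tube comparison is still useful when f is demonstrably small, and contamination alone would not explain away a difference found there. An unchecked finding of no difference, however, is inconclusive.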